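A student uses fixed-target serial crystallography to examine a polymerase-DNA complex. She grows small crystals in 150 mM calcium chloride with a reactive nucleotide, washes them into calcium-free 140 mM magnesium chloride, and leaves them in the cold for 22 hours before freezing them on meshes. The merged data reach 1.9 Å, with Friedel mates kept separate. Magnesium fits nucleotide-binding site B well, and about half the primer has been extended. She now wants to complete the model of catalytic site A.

Question 1. Do the observations justify placing magnesium alone in site A?

They do not. Calcium from crystal growth can still fill roughly 70-80% of that site after a day in concentrated magnesium. Site B can exchange fully while A lags, perhaps because the B metal travels with the nucleotide. Extended primer accumulates over the entire soak, whereas metal occupancy records only the moment of freezing. Merging many crystals changes neither argument.

Question 2. How should she build the site?

She should list every cation the crystals have met, including buffer counterions. Given the growth conditions, her first model should contain calcium at 0.7 and magnesium at 0.3 as alternatives. She then refines these occupancies, allowing a sum no greater than one and keeping the B-factors near those of the coordinating atoms. Site B and the reactant/product fractions are refined independently. Runs begun at different ratios should reach similar answers.

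Question 3. How can she check and report the assignment?

She first examines scattering. Calcium ions have 18 electrons against 10 for magnesium or sodium, so a light ion in a mostly calcium site leaves positive difference density or takes an unusually low B-factor. If the site is full and calcium alone refines to occupancy p, the calcium fraction is about (18p − 10)/8. Thus p near 0.56 is compatible with none.

Next she measures metal-oxygen distances under loose restraints. Magnesium gives about 2.1 Å, calcium and sodium give 2.3-2.5 Å, and mixtures fall between.

Finally, she looks for calcium in an anomalous difference map, trusting an absent peak only if sulfur or phosphorus peaks appear.

She should report approximate occupancies. The starting ratio has narrow support, and her crystals may have exchanged completely, so a light ion is acceptable if there is no excess scattering. A purely magnesium site requires direct verification or calcium-free growth.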